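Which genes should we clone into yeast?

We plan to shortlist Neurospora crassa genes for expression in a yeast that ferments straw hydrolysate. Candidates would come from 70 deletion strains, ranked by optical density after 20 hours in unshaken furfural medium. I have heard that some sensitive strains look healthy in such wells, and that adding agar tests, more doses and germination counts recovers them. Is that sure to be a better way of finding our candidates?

Yes. That combination reveals sensitive N. crassa strains that endpoint density misses. A deletion can perform roughly 40% worse than wild type on agar with 60 mM furfural while showing nothing unusual in static wells, although why is still a puzzle. Your present ranking would leave such a gene off the cloning list.

Use 0, 15, 30 and 60 mM in both formats, since moderate and strong doses can expose different mutants. Record lag separately from growth. Give the agar colonies several days to recover and extend, then compare each strain's treated-to-untreated rate ratio with wild type's. Count germination at four and six hours in 0 and 30 mM, as both growth assays can overlook a change there.

The missing gene is probably responsible for a repeatable defect, which you can check by restoring it and rerunning the assay that flagged it. Whether that gene also protects yeast is for your expression experiment to establish. Build the shortlist from strains that differ reproducibly on any measure, and clone the genes that rescue them first.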